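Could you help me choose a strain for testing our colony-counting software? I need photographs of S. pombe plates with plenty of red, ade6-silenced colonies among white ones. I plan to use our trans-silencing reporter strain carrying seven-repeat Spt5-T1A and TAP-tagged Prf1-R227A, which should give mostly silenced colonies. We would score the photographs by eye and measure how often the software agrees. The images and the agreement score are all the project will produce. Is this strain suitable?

Yes, that strain suits the job. Expect roughly three quarters of its colonies to be silenced, which gives you many red examples along with some white ones.

The seven-repeat array causes trouble when someone reads this high frequency as evidence that Spt5 phosphorylation and Prf1 binding work in separate pathways. Shortening is a mutation in its own right, and with the native eighteen repeats the double mutant resembles the singles. A pathway study would therefore need full-length alleles. Your output is a comparison between software and human scoring, and a red colony is equally useful for that whichever mutations made it red. Rebuilding the strain would only make your examples scarcer.

Spread the cells on low-adenine medium at the densities the software will normally face, and let the colour develop. Photograph the plates under consistent lighting, label colonies without seeing the software's calls, and report agreement separately for red and white colonies. Record the complete genotype, including repeat number, with the images, and go ahead with the strain you have.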